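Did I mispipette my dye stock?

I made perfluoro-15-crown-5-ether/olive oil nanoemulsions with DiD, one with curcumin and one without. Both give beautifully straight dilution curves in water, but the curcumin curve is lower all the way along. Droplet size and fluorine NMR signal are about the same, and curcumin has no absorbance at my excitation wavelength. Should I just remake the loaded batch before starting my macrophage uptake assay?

A remake will probably be dim too, because this is what you should expect from curcumin with DiD. Both sit in a thin layer of oil and cosolvent, at perhaps ten times their nominal concentrations. Separate spectra do nothing to exclude static quenching, aggregation, displacement or degradation there, though which of these is responsible is unsettled. Your straight lines are no reassurance either. Water spreads the droplets apart while leaving their contents just as crowded.

Spend the effort on a DiR pair instead. Despite being only two carbons longer, DiR appears essentially unaffected by curcumin. That rests on little formulation data, so verify it. Keep oil, cosolvent and processing identical, resuspend, and read triplicates at 750/780 nm and fixed gain, from neat to 1:16 in twofold steps. For each dilution, work out R = (loaded − blank)/(drug-free − blank). Accept the dye if R equals 1 within the scatter of independent batches.

If you must keep DiD, give each emulsion its own calibration curve. Otherwise, dimmer droplets will look like lower macrophage uptake.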